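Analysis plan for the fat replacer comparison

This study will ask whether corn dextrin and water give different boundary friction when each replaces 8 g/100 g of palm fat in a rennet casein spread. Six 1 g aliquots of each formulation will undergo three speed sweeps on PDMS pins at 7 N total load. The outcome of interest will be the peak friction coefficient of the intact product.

The boundary peak of these spreads falls and narrows after one sweep, but changes less when dextrin alone replaces fat. Pooling sweeps or discarding the first would therefore shift our two formulations unequally.

We will first confirm that fresh spread restores the high initial peak on the same pins after cleaning. Failing that, we will condition the pins and retest. Every aliquot will start on clean surfaces. The primary comparison will use the mean of the six first-sweep peaks per formulation, and sweeps two and three will each be reported separately.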